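Dear student,

The blood protein alpha-1-antitrypsin has one sulfur-bearing site that manufacture can leave free or capped. That detail probably explains why fluid from cells treated with some brands dampens inflammation, while other brands do little. An experiment sized for one product can therefore fail with another.

Plant scientists meet something similar in ready-made nutrient mixes. Some include citrate, which binds metals and can make two genotypes differ in zinc when they would otherwise look alike. The chemistry is unrelated, but both products have an influential property that their names conceal.

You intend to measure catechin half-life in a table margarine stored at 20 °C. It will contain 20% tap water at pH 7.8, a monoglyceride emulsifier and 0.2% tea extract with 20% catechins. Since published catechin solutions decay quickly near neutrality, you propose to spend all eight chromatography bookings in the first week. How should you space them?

Your timetable borrows the behaviour of a pure compound for a manufactured blend. Whenever processing leaves something unreported, borrowed numbers may describe conditions you will never have. The published decay rate is like the effect size from another antitrypsin brand, and the rest of your powder, like citrate, may change the medium itself. If it makes the water acidic, catechins will last much longer, and you could use every booking before seeing measurable loss.

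There is a specific reason to expect this. Although catechins imply pH 6 to 7, this dose of commercial green tea extract can give about 4.3. Suppliers may add acid precisely because catechins keep well there, but that is unconfirmed, and brands may differ.

So stir 10 g of your lot into a litre of your water and read the pH. Verify it in a trial margarine by separating the water at 80 °C and cooling it. If it is near 4, sample at the start and after a week, and let that loss determine how widely to spread the remaining six bookings.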